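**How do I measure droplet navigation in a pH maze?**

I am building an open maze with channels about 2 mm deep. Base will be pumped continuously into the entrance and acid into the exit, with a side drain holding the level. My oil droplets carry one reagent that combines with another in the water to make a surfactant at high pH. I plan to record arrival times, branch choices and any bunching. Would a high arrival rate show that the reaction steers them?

A droplet's track records the movement of the liquid carrying it as well as any propulsion of its own. Arrivals alone therefore cannot show steering by the reaction.

In millimetre-deep wells, at least one amine and aldehyde emulsion circulates under opposed 2 M acid and base feeds even when it cannot make its surfactant. Its clustering does depend on that product. Your maze may behave differently, but narrow channels or weaker feeds are no guarantee of still liquid.

Run the maze with everything present, then without the oil's reagent, then without the water's reagent. Leave the feeds, drain, depth and release point exactly the same, because removing the pH gradient could remove the current along with the reaction. Score route and speed independently of bunching.

If inactive droplets take the same route, that route does not need your surfactant. If only one omission changes it, investigate that reagent. Claim a role for the reaction in navigation only if arrivals drop or slow clearly in both.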